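Counting actin cups in Hydra is meant to tell you how much fluid its cells swallow. Add gadolinium to intact animals and you get many more cups, but no detectable increase in dye-filled vesicles. Perhaps the cups stall, or perhaps the dye fails to light up. Either way, cups promise more than you can collect.

Now think of malaria in mosquitoes. You count parasite cysts in the gut to predict which insects will become infectious. In the heat, though, many infections never make it to the salivary glands. Both counts certify that something has begun, and we are tempted to hear that it will finish.

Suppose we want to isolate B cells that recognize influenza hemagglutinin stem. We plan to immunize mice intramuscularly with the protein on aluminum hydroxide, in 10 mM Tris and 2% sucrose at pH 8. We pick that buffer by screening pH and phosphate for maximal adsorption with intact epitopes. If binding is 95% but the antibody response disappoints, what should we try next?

Notice that our screen also stops at the beginning of the process, so anything that goes wrong afterwards is invisible to it. Protein on a particle is our cup, our gut cyst. The immune response is our filled vesicle, our infected gland. Trust the screen, and we may discard a useful antigen, believing that alum has done all it can.

What should we change? Neither Hydra nor mosquitoes can tell you that. You need to know that this protein, on alum with little salt, immunizes mice poorly even when almost fully bound. Salt may help by aggregating the particles, but that is unproven, and the evidence for the benefit is narrow.

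Our Tris supplies an ionic strength of about 5 mM, and sucrose supplies none. So try 5 mM Tris, 2% sucrose and 140 mM NaCl, still at pH 8. Repeat the binding and epitope assays, compare both buffers across a hundredfold antigen range at constant aluminum, and keep whichever raises more antibody.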